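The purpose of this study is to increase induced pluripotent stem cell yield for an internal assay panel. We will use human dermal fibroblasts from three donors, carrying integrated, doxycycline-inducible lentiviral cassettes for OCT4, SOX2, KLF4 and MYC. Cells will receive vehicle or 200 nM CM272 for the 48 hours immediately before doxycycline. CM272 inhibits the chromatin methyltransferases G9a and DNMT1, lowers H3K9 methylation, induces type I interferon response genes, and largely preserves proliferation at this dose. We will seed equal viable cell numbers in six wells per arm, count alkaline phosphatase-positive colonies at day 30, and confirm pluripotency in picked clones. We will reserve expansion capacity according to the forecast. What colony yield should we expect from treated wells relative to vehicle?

H3K9 methylation obstructs OCT4, SOX2 and KLF4 binding, and DNA methylation helps keep epithelial and pluripotency genes silent, so CM272 acts on real barriers. The question is whether a short pretreatment lowers them enough. Fibroblasts divide every 24 to 36 hours, giving us one or two replications under the drug. Complete inhibition would dilute the marks by half to three quarters, and partial inhibition perhaps by a quarter to a half. Restoration takes a few divisions, whereas doxycycline induces the factors within a day, so they should reach chromatin while it is still more accessible.

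The interferon response could work against us. It would matter most if we were delivering RNA or infecting cells after treatment, but our cassettes are already integrated and produce ordinary cellular transcripts. The response should also fade within days of withdrawal, a small part of a thirty-day process. Its main remaining route to harm is growth arrest, and proliferation is largely preserved.

Mild toxicity could still cost some colonies. Equal viable seeding removes the effect of earlier cell loss, and even a 20 percent slowdown lasting three days costs only about half a doubling. That might trim the benefit, but is unlikely to reverse it.

Counting could also mislead us, because alkaline phosphatase stains some partly reprogrammed colonies. By day 30 that is less troublesome, and testing picked clones will expose any large discrepancy. If vehicle wells hold around thirty colonies, six wells per arm give roughly 10 percent counting error on the ratio, so a doubling would stand out in each donor. Later barriers remain untouched, however, which makes a tenfold gain implausible.

We should expect about twice as many colonies in treated wells, with a plausible range of 1.5 to 3 times vehicle depending on the donor. We are fairly confident of the direction and less sure of the size, so we can proceed as planned and reserve expansion capacity for roughly double the yield.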